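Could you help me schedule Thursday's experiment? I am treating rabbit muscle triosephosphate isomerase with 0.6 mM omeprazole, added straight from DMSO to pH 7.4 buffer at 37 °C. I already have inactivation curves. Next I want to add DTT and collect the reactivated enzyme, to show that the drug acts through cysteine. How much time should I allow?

Allow for no reactivation at all. Without acid activation, omeprazole can form cysteine adducts that survive DTT, probably through a carbon-sulfur bond at benzimidazole C2. Failed rescue therefore would not exclude cysteine.

Give separate aliquots 5 mM DTT at roughly 75%, 50% and 20% activity, and follow them beside a DTT-free reaction. Leveling off shows quenching of the drug, while reversal requires a climb. Count thiols in desalted samples before and after 15 minutes of reduction. If neither measure rebounds, suspect a resistant adduct. Evidence across proteins is thin, so let these measurements decide.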